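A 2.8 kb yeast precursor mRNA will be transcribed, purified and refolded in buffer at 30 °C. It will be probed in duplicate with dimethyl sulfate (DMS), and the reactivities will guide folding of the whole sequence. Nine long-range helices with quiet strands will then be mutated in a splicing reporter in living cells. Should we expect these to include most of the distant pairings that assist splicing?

Every candidate must show one signature before it reaches the real test. If some true cases lack that signature, they are lost as a group, and the remainder look deceptively uniform. Immunologists meet this with Thetis cells in young mice: one subset makes so little of the customary identifying marker that requiring it misses about half of that subset.

Our marker is protection from DMS in the dominant refolded conformation. A pairing that forms briefly, or only with splicing proteins, may not show it. Expect a list biased towards helices that are stable in naked RNA, which could wrongly suggest that splicing uses no others.

SHAPE restraints can hide functional pairings, probably for this reason, and sampling or slight parameter changes may not retrieve them. That evidence is thin, and for DMS this is a suspicion. Rescue of a pairing absent from the guided model would show that it applies here. Amend the draft as follows.

1. Fold with and without the DMS data, allowing any pairing distance.
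2. Sort long-range helices into shared, DMS-only and thermodynamics-only classes.
3. As a starting allocation, take the three most probable from each. Retain thermodynamics-only candidates despite reactive strands or competing hairpins.
4. Make both single mutants and the compensatory double. With activities as fractions of wild type, look for a double clearly above both singles and their product.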